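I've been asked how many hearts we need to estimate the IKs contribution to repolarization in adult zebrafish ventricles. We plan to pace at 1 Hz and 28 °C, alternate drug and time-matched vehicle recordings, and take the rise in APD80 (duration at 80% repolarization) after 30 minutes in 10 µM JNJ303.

Drift is the usual worry, but the vehicle recordings cover it. What bothers me is that one drug's effect defines the quantity. If a drug disturbs a second process, replication only makes the wrong attribution more precise. Prolonged bafilomycin, meant to stop lysosomal digestion, can strand a protein in the Golgi, probably by stalling its exit, and so disguise its destination.

Here I would overestimate IKs. JNJ303 prolongs APD80 by about 16%, yet its IC50 on zebrafish Kv7.1/KCNE1 exceeds 100 µM, so it probably acts elsewhere.

I'll size the experiment around chromanol 293B at 100 µM, expecting only about 10% prolongation at 10 minutes, and using a pilot to find the variance and whether the effect lasts to 30. I'll also budget hearts for two checks that JNJ303 doesn't detectably pass. APD80 − APD25 should lengthen, and prolongation should grow when the drug is added after 30 minutes of continuing IKr block with 10 µM E4031.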